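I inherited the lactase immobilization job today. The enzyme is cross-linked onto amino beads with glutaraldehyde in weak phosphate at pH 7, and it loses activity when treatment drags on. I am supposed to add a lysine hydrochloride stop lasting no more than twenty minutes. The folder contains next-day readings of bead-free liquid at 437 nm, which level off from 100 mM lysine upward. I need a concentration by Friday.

Those readings tell me how far the reaction goes, but I need to know how far it gets in twenty minutes. Simply taking the top dose could backfire, since the hydrochloride brings salt along and salt seems to slow the chemistry.

I'll therefore follow 20, 50, 100, 150 and 200 mM in replicate, using clear process liquid with the pH held at 7. Another pair of tubes gets 50 mM plus 150 mM NaCl, matching the top dose's chloride. A lag behind plain 50 mM would implicate salt.

I need blanked 437 nm readings at five-minute intervals through 30 minutes, plus one and 24 hours. The common high-dose plateau becomes A∞ for every tube, and the largest A(20 min)/A∞ wins. Individual endpoints would flatter low doses that never finish.

My guess is about 50 mM, though that figure is only thinly supported, for 15 mM glutaraldehyde, and diffusion into beads could shift it. Colorless adducts also escape this measurement, so I'll wash the quenched beads and check residual aldehyde directly.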